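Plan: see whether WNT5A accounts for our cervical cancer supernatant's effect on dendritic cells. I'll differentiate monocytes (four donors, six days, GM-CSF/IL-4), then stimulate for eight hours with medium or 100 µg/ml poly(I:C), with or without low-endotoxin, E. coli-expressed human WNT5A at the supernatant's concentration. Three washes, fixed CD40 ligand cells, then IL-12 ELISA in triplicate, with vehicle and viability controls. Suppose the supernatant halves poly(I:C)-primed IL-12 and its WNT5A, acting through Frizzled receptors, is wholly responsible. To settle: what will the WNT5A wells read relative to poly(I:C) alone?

The WNT5A wells should read about the same as poly(I:C) alone, near 100% rather than the 50% seen with supernatant, even though WNT5A is responsible.

The reason is the source of the protein. Bacterial expression omits mammalian modifications, which is harmless for many cytokines, so the question is whether this activity depends on one. It does. In the endoplasmic reticulum, Porcupine attaches palmitoleate to a conserved serine on Wnt proteins. That lipid sits in a groove in Frizzled's cysteine-rich domain and forms a major part of the binding contact. E. coli has no Porcupine, so its WNT5A lacks the lipid. The protein also has many disulfide bonds and is unlikely to fold well. Matching the supernatant's concentration therefore matches mass while supplying little or no Frizzled-stimulating activity.

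The planned controls will not expose this. Endotoxin will be low, viability and vehicle wells will look normal, and poly(I:C) priming followed by CD40 ligand will give good IL-12. WNT5A without poly(I:C) should resemble medium. All four donors could agree neatly, and I would wrongly conclude that WNT5A is not the suppressive factor.

Change the reagent to WNT5A purified from mammalian cells, and confirm its activity independently, for example by DVL phosphorylation in responsive cells. Titrate it around the supernatant's concentration, with a vehicle matched for any detergent and carrier protein. Run the supernatant alongside on the same donors. Active WNT5A at an equivalent active dose should bring IL-12 down to roughly half.

Test necessity too, by immunodepleting WNT5A from the supernatant, with an isotype control, or by collecting supernatant from WNT5A-knockout cancer cells. Under the stated supposition, removal should restore IL-12 to the poly(I:C)-alone level, and adding back active WNT5A should halve it again.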